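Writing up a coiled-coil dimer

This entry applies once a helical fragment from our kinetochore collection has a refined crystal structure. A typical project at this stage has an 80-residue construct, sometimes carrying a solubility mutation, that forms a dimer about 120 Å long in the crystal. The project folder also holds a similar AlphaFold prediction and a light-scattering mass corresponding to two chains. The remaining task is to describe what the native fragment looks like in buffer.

Always measure length and thickness before describing the dimer as extended. Paired hairpins have the same mass as paired straight helices, and competing packings are close enough in energy for the crystal and the prediction to be wrong together. Steps 3 and 4 matter most.

1. Determine wild-type and construct masses at concentrations spanning a factor of ten, because solubility mutations can change both fold and oligomeric state.

2. Record size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) under conditions dominated by one species, because mixtures yield averaged dimensions.

3. Use the maximum dimension of the distance distribution, P(r), as the length, allowing for residues unseen in the crystal. Helices rise about 1.5 Å per residue, so a highly helical 80-residue fragment measuring nearer 60 Å than 120 Å has probably doubled back.

4. Obtain the cross-sectional radius, Rc, from ln[qI(q)] = constant − q²Rc²/2, with intensity I and q = 4π sin(θ)/λ. Stay in the linear range, with qRc under about 1.3. This estimates how many helices lie side by side: 8–9 Å suggests two and 10–14 Å suggests four. These empirical ranges do not cover globular proteins.

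5. Compare every complete candidate model with the full profile, inspecting residuals as well as χ². A value of about 1–2 is encouraging, but wrong models can score well, so mass, length and thickness must also agree.

6. Build a hairpin dimer if the dimensions call for one, so that it faces the same fitting test. If an extended antiparallel tetramer structure is available, halve it centrally and bridge adjacent helix ends with short loops, which retains a realistic hydrophobic core.

7. Run repeated molecular dynamics simulations, including versions displaced in register by one to eight residues. Stability is more convincing when these controls deform.

8. State the limits. Scattering cannot separate similarly shaped registers or orientations, which need crosslinks or mutations. How often crystal and prediction jointly mislead is unknown, so check each fragment, and label its solution architecture untested until you have.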